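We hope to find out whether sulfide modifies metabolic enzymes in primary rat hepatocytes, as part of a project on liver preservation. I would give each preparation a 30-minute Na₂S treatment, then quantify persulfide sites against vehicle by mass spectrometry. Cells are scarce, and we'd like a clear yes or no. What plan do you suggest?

A hasty "no" would mistake one ineffective pulse for unresponsive cells. In HEK293 cells, brief sulfide exposure measurably increases scarcely any sites, although polysulfide increases nearly all those quantified. Other cell types gain total persulfidation over 1 to 24 hours. Labs' findings are mixed, nobody knows why, and hepatocytes need their own check.

Spend one preparation comparing vehicle, Na₂S and a Na₂S₄ positive control in your assay. If nothing rises, troubleshoot. If only polysulfide works, vary sulfide dose and time, or measure total persulfidation. Commit the remaining cells once sulfide raises the signal.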